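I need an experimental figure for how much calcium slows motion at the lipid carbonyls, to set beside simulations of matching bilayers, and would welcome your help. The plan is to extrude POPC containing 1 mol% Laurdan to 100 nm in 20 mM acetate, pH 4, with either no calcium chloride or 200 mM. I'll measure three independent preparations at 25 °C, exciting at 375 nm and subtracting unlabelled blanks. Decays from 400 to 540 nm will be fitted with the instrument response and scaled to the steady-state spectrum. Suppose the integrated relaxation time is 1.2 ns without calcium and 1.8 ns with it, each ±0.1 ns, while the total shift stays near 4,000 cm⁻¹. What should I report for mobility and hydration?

Let's first check whether pH 4 could protonate Laurdan and move it. Its amino group is conjugated to a carbonyl, making it a weak base, and burial in the bilayer further favours the neutral form. Bound calcium makes the surface positive, which repels protons. Any protonated molecules would also lose the charge-transfer absorption we excite at 375 nm, so they would contribute almost no light. We are therefore watching neutral Laurdan near the carbonyls in both samples.

Next, does the calcium run short or reach only one side? About 3 mM of the acetate is ionised, and lipid is presumably around millimolar, so neither appreciably depletes 200 mM. Adding the salt afterwards would impose roughly 0.5 osmolar across the membrane, but hydrating and extruding in the final solution exposes both leaflets equally.

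Now we set the clocks side by side. Laurdan's lifetime is roughly 3–4 ns, giving useful signal beyond 10 ns, against relaxation times of 1.2 and 1.8 ns. We should capture nearly all the slow relaxation, and the unchanged total shift argues against losing a substantial tail with calcium.

We can report that 200 mM calcium chloride lengthens relaxation by 0.6 ± 0.14 ns, a factor of 1.5 ± 0.15, in POPC at pH 4 and 25 °C. The hydrated carbonyl region is less mobile, while the constant shift of about 4,000 cm⁻¹ indicates no detectable change in its hydration. Compare that ratio with local carbonyl and water relaxation in the simulations.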